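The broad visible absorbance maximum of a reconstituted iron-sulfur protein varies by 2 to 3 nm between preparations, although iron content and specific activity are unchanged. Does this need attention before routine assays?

No, go ahead with your assays. Iron-sulfur bands are so broad that noise or a slight baseline slope can move the apparent maximum by 2 to 3 nm, and unchanged iron content and specific activity are better evidence that the preparations are equivalent.

For routine batch checks, record the ratio of absorbance at a fixed wavelength near the maximum to that at 280 nm. Look further only if that ratio falls consistently, the band changes shape or activity drops.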